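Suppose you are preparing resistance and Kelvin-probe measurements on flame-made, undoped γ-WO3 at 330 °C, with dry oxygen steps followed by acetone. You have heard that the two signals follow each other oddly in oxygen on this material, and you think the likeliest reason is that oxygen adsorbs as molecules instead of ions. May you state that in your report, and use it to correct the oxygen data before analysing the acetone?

You may suggest it, but you may neither assert it nor base a correction on it. This material does give a non-monotonic resistance–work function relation in dry 0–20 vol% O2/N2, alongside a log-linear one for acetone in dry air. The molecular explanation is unproven, and slow lattice oxygen exchange could also account for the behaviour.

1. Lower oxygen stepwise from 20% to 0%, then raise it again, allowing both signals to level off. Only a linear, retracing plot of ln R against φ supports calibration.
2. Present a non-monotonic series without fitting or correcting it. Subtracting an assumed molecular contribution would build your guess into every derived value.
3. Record acetone at one oxygen level, with dry synthetic air as the baseline for both signals. This keeps oxygen changes out of the slope.
4. Where that series is log-linear and well above probe noise, fit ln(R/R_air) = Δφ/(mkT). Call m apparent, because linearity does not exclude affinity or bulk contributions.
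5. Put the oxygen curve and apparent m in the results, and offer molecular adsorption as one possibility in the discussion.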